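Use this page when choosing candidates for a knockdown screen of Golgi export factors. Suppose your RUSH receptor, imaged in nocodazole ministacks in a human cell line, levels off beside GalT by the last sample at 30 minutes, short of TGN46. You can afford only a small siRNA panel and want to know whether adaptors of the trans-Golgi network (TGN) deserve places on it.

Cargo fluorescence in human ministacks can appear to stop at the trans-Golgi and nevertheless reach the TGN later. Trimming the panel now could discard the factors you want.

1. Repeat with a 60-minute chase at 37 °C before ordering, to catch late movement. Express positions from GM130 (0) to TGN46 (1).

2. Verify the behaviour in your line, as it differs from lab to lab. With cycloheximide present, sample at 25, 40, 60 and 90 minutes. Record ER and Golgi intensities so that you can tell substantial movement from a dim leftover pool.

3. Obtain immuno-EM at 25 and 40 minutes before excluding candidates on the basis of route. Count cargo gold in each cisterna and the TGN in more than 15 stacks. The plateau might be an average of cis and TGN pools, which these counts can separate.

4. Choose the panel. If the receptor stays at GalT once the ER and cis pools empty, test trans-Golgi exit by matched immuno-EM before cutting anything. If substantial receptor passes GalT, or the route remains unresolved, include the TGN adaptors.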